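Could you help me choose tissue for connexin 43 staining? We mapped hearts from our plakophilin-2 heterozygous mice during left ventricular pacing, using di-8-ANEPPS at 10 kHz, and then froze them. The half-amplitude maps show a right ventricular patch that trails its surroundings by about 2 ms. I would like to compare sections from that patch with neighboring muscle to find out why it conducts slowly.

Inspect the patch's minimally filtered upstrokes before cutting anything. A fast rise followed by a slow climb, probably septal light crossing the thin wall, can make half-amplitude times about 2 ms late and create your entire patch.

Retime every site at its peak Savitzky–Golay derivative, using the shortest stable window and checking that the peak marks the first rise. Compare both maps. This only roughly halves the error, so a remaining millisecond may be artifact too. These sizes are tentative; if you find two phases, confirm the delay with unipolar electrograms in fresh hearts before calling the tissue slow.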